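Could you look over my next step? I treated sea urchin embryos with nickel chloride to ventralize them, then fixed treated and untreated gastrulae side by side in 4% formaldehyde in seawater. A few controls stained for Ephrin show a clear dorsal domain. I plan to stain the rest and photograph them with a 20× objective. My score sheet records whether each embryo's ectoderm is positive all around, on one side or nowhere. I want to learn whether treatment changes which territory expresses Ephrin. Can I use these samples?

Yes, use the embryos you have. Seawater formaldehyde causes trouble when the question is where Ephrin sits on a cell or how far it extends into the blastocoel, because it loses the thin basal cytonemes that hold much of the ligand. That sort of work calls for PEM fixative. Your score sheet asks only which tissue is positive, and routine fixation preserves that information.

Wash both groups in PBS, block them, and stain them in the same session with the same antibody dilutions. Include a sample without primary antibody to judge background, and add a nuclear stain to outline the tissues. Set the exposure on untreated embryos and hold it constant.

Code the slides so that you score them blind. Focus through each embryo, or roll it, so that you don't miss a domain facing away from you. The dorsal and ventral ectoderm of the controls provide your positive and negative references. Report the proportion in each category by treatment, and repeat with independent fertilizations before drawing a conclusion.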